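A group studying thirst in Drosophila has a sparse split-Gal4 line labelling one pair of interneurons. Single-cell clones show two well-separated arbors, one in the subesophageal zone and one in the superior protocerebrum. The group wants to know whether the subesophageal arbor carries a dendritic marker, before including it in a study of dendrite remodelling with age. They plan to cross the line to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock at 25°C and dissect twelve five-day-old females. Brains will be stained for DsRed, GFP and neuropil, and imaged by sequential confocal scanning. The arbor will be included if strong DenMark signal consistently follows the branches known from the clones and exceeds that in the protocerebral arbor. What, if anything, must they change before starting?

The clones already show where each arbor lies, and the two are well separated in a line labelling only one pair of cells. Assigning signal to the right compartment should therefore be easy. The group only needs to know whether one arbor carries a dendritic marker, and DenMark alongside a presynaptic reporter is the natural way to ask.

If a clean preparation nevertheless gave the wrong answer, my first suspect would be overexpression. DenMark is a foreign membrane protein, and a strong driver could overwhelm its sorting and push it into the axon. An axonal arbor might then look positive. But spillover should give weaker or roughly equal labelling, whereas their rule requires strong signal that consistently exceeds that in the other arbor of the same cells. I see little reason for the polarity to appear reversed in young adults raised at 25°C.

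Could the imaging manufacture that difference? The arbors may lie at different depths, and densely packed branches look brighter in a projection. Those effects could tip a marginal comparison, but they are unlikely to produce strong enrichment along identifiable branches across twelve brains. The DsRed antibody recognises the mCherry in DenMark, and sequential scanning limits bleed-through from GFP, so the detection scheme also fits.

Some synaptotagmin might appear in the subesophageal arbor, since fly dendrites often bear output sites. That would not undo a positive DenMark result, and the criterion sensibly does not demand its absence. Prolonged DenMark expression could affect branch shape, but that matters chiefly when choosing a reporter for the later ageing work. Here, the clones provide a reference against which gross distortion would be apparent.

The genetics raise no obstacle either. Both reporters arrive on one chromosome, and the first-generation progeny need only inherit it with the two driver halves, without any recombination.

I would change nothing and set up the cross as planned. I cannot say which way the staining will fall, but I am confident that this design is adequate for deciding whether to include the arbor.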